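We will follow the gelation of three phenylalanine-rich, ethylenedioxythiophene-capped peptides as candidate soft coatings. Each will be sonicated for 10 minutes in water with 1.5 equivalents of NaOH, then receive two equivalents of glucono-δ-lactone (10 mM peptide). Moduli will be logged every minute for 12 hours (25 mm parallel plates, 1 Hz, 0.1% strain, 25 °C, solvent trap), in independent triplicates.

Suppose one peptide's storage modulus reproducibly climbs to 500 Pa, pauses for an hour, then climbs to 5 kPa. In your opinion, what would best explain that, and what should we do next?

Glucono-δ-lactone hydrolyses slowly, so the peptide loses its charge gradually over hours. Protonation of the assembling peptide can also buffer the solution near its apparent pKa, stalling both the pH fall and the stiffening.

Could the measurement itself disturb the network and cause the pause? A strain of 0.1% is well below the roughly 1% or more at which such gels usually begin to yield, and 1 Hz is a routine frequency. The same gentle oscillation also accompanies the later tenfold rise, so it is an implausible cause. The solvent trap makes drying unlikely too.

The best explanation is two-stage assembly. Partly charged fibres first form a weak network of about 500 Pa, and further protonation then lets them bundle and form stronger junctions, reaching 5 kPa. Next, log pH in a parallel sample at 25 °C and titrate the peptide to see whether the pause matches its buffering region. Then compare the two stages by cryo-TEM or small-angle scattering, looking for thicker bundles after the second rise.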